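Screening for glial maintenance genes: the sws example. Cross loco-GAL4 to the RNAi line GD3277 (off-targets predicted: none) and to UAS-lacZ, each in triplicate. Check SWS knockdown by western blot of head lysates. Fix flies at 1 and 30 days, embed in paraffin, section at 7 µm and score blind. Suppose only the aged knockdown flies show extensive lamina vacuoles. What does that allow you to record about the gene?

I start with what separates the knockdown flies from the lacZ flies besides SWS. They share the driver, age and processing, so GAL4 toxicity, ordinary ageing and sectioning tears should largely cancel. The hairpin and its genetic background do not cancel.

Could the hairpin silence something else? It would have to suppress a second gene strongly enough to cause extensive, age-dependent degeneration. With no predicted off-targets, that seems unlikely, particularly as sws mutants are known for progressive vacuolation and defective glial wrapping. The insertion and background are heterozygous in these progeny, so they are also poor candidates for such severe damage. I would expect a second hairpin or a rescue to confirm the assignment.

I also wonder whether the western compares what I want it to. Head lysates include neuronal SWS, which this driver should leave largely intact, so even efficient glial knockdown may give only a modest drop. That would understate the knockdown without undermining the histology.

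Then there is timing, since the driver also acts during development. Normal sections at day 1 argue against gross malformation, although they cannot exclude a subtle early defect that matters later. Only a claim of a strictly adult requirement would need adult-restricted knockdown.

I would record sws as a positive hit: its knockdown in loco-expressing glia causes age-dependent lamina degeneration, supporting a glial requirement for SWS in maintaining that tissue. The vacuoles alone would not tell me whether the cells that degenerate are glia, neurons or both.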